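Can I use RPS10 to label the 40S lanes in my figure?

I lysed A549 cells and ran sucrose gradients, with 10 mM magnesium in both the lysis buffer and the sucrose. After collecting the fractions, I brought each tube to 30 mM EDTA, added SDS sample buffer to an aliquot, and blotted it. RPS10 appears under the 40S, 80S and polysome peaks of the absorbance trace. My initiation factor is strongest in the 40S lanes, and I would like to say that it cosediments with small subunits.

A gradient blot records how far each protein travelled during the spin, so what counts is the state of the ribosomes before and during centrifugation. Yours were in magnesium throughout that time, and RPS10 is a suitable marker under those conditions.

Trouble arises when EDTA goes into the lysate before separation. On the limited evidence available, 30 mM removes nearly all RPS10 from human small subunits and some RPLP0 from large ones. The released proteins remain in light fractions, and the subunits then have to be found by their 18S and 28S rRNA.

You added EDTA after the fractions were already in separate tubes. Any RPS10 that detached at that point stayed in the same tube and went into the same lane, where SDS would have taken the ribosome apart anyway.

Go ahead and label the 40S, 80S and polysome lanes from the trace and the RPS10 blot. You can report that your factor cosediments with the 40S peak, with the ordinary qualification that cosedimentation alone does not prove binding.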